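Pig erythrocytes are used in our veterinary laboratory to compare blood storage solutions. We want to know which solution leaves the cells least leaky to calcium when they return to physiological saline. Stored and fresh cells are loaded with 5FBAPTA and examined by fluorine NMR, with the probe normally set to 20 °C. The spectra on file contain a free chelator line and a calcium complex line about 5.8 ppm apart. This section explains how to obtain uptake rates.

The customary calculation divides the calcium complex area by the sum of the two lines, but it can overlook chelator that is carrying calcium. In human red cells, roughly a third of the chelated calcium gives a signal too broad to detect at 20 °C, apparently because the complex binds protein, probably hemoglobin. A reading of 20% bound would then really be about 27%. The evidence is limited and the share may differ in pigs, so measure it directly.

1. Treat the cells with carbon monoxide in a fume hood to make hemoglobin diamagnetic.
2. Load about 4 mmol of chelator ester per liter of cells for 100 minutes at 37 °C. Reserve a starting sample to establish the initial calcium.
3. Incubate stored cells and fresh controls for the same time at your chosen temperature, so their rates are comparable.
4. Wash in calcium-free saline. This clears escaped chelator, which interferes near 5.5 ppm, and external calcium, which would otherwise be mistaken for uptake.
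5. Lyse by freezing and thawing, which can double the signal-to-noise ratio.
6. Acquire fully relaxed spectra at **37 °C**. This is essential for seeing the broad resonance at 7–7.5 ppm.
7. Fit the free (F), calcium complex (B) and broad (P) areas, using a baseline that leaves P intact.
8. Add a known quantity of the chelator's potassium salt to calibrate total chelator per liter of cells, C.
9. Compute **f = (B + P)/(F + B + P)**. P belongs in the numerator because it also holds calcium.
10. Subtract the starting f × C from the final value, divide by incubation time, and compare with controls. This net rate excludes calcium pumped back out.

To validate the procedure in pig cells, check that the three areas account for the loaded chelator and that calcium plus ionophore enlarges P. Run one lysate at both temperatures to see what cooling hides. Label bound fractions from the archived cold spectra as probable lower bounds.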